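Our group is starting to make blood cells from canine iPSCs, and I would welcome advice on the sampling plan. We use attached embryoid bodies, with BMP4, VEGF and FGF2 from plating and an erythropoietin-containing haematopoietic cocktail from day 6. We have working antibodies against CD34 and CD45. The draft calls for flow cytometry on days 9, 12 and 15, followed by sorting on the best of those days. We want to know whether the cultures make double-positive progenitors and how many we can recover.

A quick run of that draft could wrongly conclude that your cultures make no progenitors. All three samples may come too late, because the double-positive population shows up around days 6–7 and can be lost by day 9. Only CD45+ cells and a growing erythroid population would be left to see.

Move the series forward and close the gaps. Counting embryoid body plating as day 0, harvest separate wells on days 5, 6, 7, 8 and 9. Count and stain floating and adherent cells separately, as the better source is not established. For each, calculate yield as viable cells per well multiplied by the CD34+CD45+ fraction.

Provisionally schedule sorting for day 7, and let the yields decide the final date. Your own series matters because the expected window comes from a single protocol and apparently a single line. Require both markers, since CD34 alone admits endothelial-like cells and CD45 alone admits more differentiated blood cells. Check potential in methylcellulose, and call the cells primitive-like progenitors, as these markers cannot establish definitive stem cell identity.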